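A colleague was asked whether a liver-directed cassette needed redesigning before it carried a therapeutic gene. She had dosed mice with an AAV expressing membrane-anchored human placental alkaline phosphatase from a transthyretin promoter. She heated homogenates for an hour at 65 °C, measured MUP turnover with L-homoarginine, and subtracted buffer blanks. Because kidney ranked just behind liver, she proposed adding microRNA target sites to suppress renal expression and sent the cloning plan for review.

The redesign should wait, because the expression it is meant to suppress may not exist. Endogenous phosphatase activity in mouse kidney can stay high despite both treatments, and subtracting buffer leaves all of it in the result. If that is the source, no change to the cassette will remove it. Evidence for the effect is limited and comes chiefly from C57BL/6 males, so she should determine its size in her strain as follows.

1. She should collect all the surveyed organs from several vehicle-dosed mice and process them with the vector samples. The control kidneys are what the decision chiefly depends on.

2. She should read enzyme amounts off placental phosphatase standards, correct for protein, and subtract each organ's vehicle average from its treated average. Each difference needs a confidence interval, since a large, variable baseline can mask a small real contribution.

3. She should stain fixed portions of each organ, both intact and as sections, alongside vehicle tissue and tissue known to express the reporter. If nothing was fixed, suitably frozen kidney can be tested for reporter mRNA.

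4. She should pursue renal detargeting only if activity rises above vehicle and one of those independent tests supports it. If control kidneys are about as active and staining is negative, she should record the signal as background and drop it from the specificity calculation, giving the reason. If controls are unavailable, the data justify neither a redesign nor an assurance that kidney is free of expression.

5. She should measure vector genomes by qPCR in organs without activity. Their silence counts in the promoter's favor only where vector is present.

An excess in another organ with a low vehicle baseline could still warrant changing the cassette. Whatever she recommends will hold only for the capsid, injection route and dose she examined.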